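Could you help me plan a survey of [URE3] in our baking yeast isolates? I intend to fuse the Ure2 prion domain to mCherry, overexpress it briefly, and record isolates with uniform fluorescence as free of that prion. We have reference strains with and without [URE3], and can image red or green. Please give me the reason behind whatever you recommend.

First compare mCherry and GFP versions in both reference strains under identical induction. For [PSI+], overexpressed Sup35NM-mCherry usually looks diffuse where Sup35NM-GFP reveals foci, despite passing functional tests. The cause is unknown. Soluble fluorescent fragments might mask the foci, but that is only a possibility. Whether [URE3] reporters share the failure is also unestablished, hence the check.

Accept mCherry only if it shows clear foci in your positive about as often as GFP and stays diffuse in your negative. Otherwise, survey with GFP once it distinguishes those references.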